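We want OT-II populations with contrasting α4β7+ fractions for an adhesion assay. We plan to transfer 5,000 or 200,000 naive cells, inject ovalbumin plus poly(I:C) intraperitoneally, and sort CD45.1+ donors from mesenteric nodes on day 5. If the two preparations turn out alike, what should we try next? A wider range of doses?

Your groups develop for five days before anyone looks at them. Over such a stretch, turnover or catching up can remove a difference that was once clear. Stem cell screens suffer from this: cells carrying potent differentiation factors respond within a day, then get outgrown, so a late harvest loses strong hits.

For you, matching preparations would suggest that transfer size does nothing, and you might abandon a contrast that was available two days earlier.

In this system, 50,000–200,000 cells give a higher α4β7+ fraction than 5,000 on day 3, although competition for priming would suggest the reverse. By day 5 the gap has closed. Nobody knows why, so don't assume that anything is being outgrown here. CXCR5+ frequency and relative egress show no detectable dose effect.

Before widening the range, compare 5,000, 50,000 and 200,000 cells under identical immunization, staining nodes on days 3 and 5. If the early contrast and the low-dose yield are large enough for your assay, sort on day 3.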